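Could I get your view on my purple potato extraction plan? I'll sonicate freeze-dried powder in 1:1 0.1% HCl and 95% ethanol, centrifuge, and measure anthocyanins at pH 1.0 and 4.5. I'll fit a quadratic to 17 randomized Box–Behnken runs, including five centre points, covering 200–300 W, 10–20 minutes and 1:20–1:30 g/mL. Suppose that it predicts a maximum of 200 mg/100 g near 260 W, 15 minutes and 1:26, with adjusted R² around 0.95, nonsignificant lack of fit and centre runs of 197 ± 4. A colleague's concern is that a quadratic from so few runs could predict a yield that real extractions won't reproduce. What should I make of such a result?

I'll first ask what the number measures. The pH differential responds to anthocyanin that changes colour between pH 1.0 and 4.5, so brown products and other pH-insensitive colour largely subtract out. Haze or an imperfect extinction coefficient could bias the absolute yield, but a common scale error would not move the optimum. Provided that each run is calculated with its own solvent volume, I see little reason for the assay to manufacture a peak.

Then I consider your colleague's concern. The quadratic has ten coefficients, leaving seven residual degrees of freedom, of which four describe pure error and three test lack of fit. That test is not very powerful, and a quadratic can mislead near untested corners or outside its range. But your predicted optimum is only a fifth of a coded step from the centre in power and solvent ratio, and exactly at the centre in time. You have already made five real extractions almost there and obtained 197 ± 4. The prediction adds just 3 mg/100 g, or 1.5%. For it to fail badly, yield would have to change sharply over 10 W and 1 mL/g, which is implausible for this extraction.

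What would I see if there were no distinct optimum at that exact setting? I would see a broad plateau, with the fitted peak wandering a little according to noise. That is quite compatible with these results near the centre, and it limits how precisely I can locate the best conditions without undermining the yield. An adjusted R² of 0.95 suggests that the variation across the wider design is real.

I would accept the result and expect roughly 195 to 205 mg/100 g from the same powder and apparatus near 260 W, 15 minutes and 1:26. A few confirmation extractions should bear that out. I would describe it as a near-optimal region within the tested ranges, without claiming that it measurably beats 250 W, 15 minutes and 1:25.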